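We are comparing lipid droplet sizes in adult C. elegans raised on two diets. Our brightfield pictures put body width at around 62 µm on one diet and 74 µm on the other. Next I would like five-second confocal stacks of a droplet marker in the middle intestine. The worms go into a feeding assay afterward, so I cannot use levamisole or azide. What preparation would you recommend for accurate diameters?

Use Pluronic gel with 30 µm polystyrene spacer beads for both groups. Compression, calculated as 1 − (bead diameter / body width), will be 0.52 and 0.59, both within the useful range of 0.5–0.6.

That much flattening is necessary because adults need friction from the glass to hold them. During one stack, expect about 120 µm of travel in uncompressed gel, 24 µm with 40 µm beads, and 1–2 µm with 30 µm beads. The first two would badly distort your droplets.

Suspend the beads in 30% w/v Pluronic F127 at 4°C. Add it to a coverslip and around ten worms in 10 µL of buffer. Within two minutes, press the coverslip evenly onto a single layer of beads, then let it set at room temperature. Free the worms with buffer within ten minutes, a duration they handle well.

This performs inconsistently between labs, so track a landmark in several worms from each diet first. Small droplets may still need registration. Add unmounted controls to your feeding assay.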